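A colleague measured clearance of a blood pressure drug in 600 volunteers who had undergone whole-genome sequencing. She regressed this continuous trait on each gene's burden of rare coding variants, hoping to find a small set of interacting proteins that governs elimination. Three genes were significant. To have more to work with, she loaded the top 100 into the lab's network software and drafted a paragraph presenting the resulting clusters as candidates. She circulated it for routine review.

Underpowered rare-variant tests put many causal genes near the top of the ranking, but null genes quickly dominate further down. This applies to burden regression on a continuous trait as well as to case-control testing. A list of 100 offers many chance connections, so most of the clustered genes could be irrelevant to clearance. Retreating to the three significant genes would lose the weaker true signals.

I recommend redoing the analysis in HotNet2, treating it as a sieve for a much shorter list. Compute Benjamini–Hochberg q-values across every tested gene and select network members below 0.5. Should fewer than 20 remain, which is the common outcome, select the 20 highest-ranked network members instead. Enter −log p as their heat and zero for all others.

The revised paragraph should cover all four edge thresholds, give each member's own evidence, and note strong unclustered genes. The cutoff comes from case-control simulations, so test it here by permuting clearance values and repeating both selection and clustering. A highly polygenic trait may need a longer list.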